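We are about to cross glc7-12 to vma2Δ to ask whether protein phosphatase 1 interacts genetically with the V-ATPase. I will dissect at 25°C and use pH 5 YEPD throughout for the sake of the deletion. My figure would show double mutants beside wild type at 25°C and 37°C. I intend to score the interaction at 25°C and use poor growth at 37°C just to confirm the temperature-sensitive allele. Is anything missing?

Add both single mutants to every plate, and judge the double mutants against their actual growth, especially at 37°C. On pH 5 YEPD, glc7-12 alone grows at that temperature, though not necessarily as well as wild type, whereas glc7-12 vma2Δ grows very poorly. The result you meant as a genotype check is therefore the interaction itself.

While the cross sporulates, spot ten-fold dilutions of your glc7-12 parent and wild type on unbuffered YEPD and your pH 5 plates. Give them at least three days at 25°C and 37°C. Mutant growth at 37°C only with buffer confirms suppression in your background.

Even if the medium works by helping the phosphatase in some way, growth would not show that its function is normal. In the double mutant, two hours at 37°C blocks Pma1 ubiquitination and internalization at pH 5. Any claim about activity needs a direct assay, with controls shifted alongside.

For the figure, spot independent double-mutant spores beside wild type and both parents, and score the interaction at both temperatures.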